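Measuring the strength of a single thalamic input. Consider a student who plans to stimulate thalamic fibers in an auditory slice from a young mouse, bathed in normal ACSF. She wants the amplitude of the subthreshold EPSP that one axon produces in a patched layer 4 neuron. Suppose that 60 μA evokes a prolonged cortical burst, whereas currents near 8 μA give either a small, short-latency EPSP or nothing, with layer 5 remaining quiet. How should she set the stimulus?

Most experimenters would first turn the current down until successes alternate with failures, and that is the correct choice here.

Weak stimulation becomes a trap when the aim is to image neurons that the thalamus drives to spike. In auditory thalamocortical slices, recurrent bursts called UP states can appear at lower currents than detectable short-latency spikes. A stimulus weak enough to avoid them may then leave few cells to map, which is why such maps are made with stronger stimulation and a suppressed network.

The student, however, needs no cortical cell to spike. Her pipette detects a subthreshold event, and her working current leaves the network quiet. Raising the divalent ion concentrations would solve no problem and could alter the synaptic response she wants to measure.

She should adjust the current in small steps around 8 μA, looking for all-or-none EPSPs of constant latency whose size holds steady over a slight increase in current. She should then collect repeated trials in normal ACSF and report the mean amplitude of the successes, along with the failure rate, as the putative single-axon response.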